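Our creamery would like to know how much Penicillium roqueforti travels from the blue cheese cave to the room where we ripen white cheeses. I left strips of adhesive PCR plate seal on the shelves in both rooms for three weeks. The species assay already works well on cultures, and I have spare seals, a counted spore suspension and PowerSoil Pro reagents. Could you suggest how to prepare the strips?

Extract each strip with its spores still attached, because an ethanol or acetone wash, once evaporated, may yield no qPCR signal whatever.

Put 3 × 1 cm of seal, folded loosely so beads reach the glue, in a bead tube containing 800 µL of lysis buffer. Beat three times for 45 seconds at 4.5 m/s, resting 15 seconds between bursts. Ice, repeat, ice again and purify.

First try spiked spares, since your seal and mould need validating. The glue should remain intact, and the yield should approach that of the same dose pipetted straight in.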